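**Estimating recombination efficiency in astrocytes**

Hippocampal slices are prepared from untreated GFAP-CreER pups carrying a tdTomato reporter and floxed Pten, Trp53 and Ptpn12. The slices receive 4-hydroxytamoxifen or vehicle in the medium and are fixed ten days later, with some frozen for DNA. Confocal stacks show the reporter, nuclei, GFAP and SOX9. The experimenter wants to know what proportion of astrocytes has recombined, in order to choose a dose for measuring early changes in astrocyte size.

Induction takes place in the dish, after the brain tissue has left the animal. That decides how wide the mapping must be. In a mouse given tamoxifen and left to age, GFAP-CreER can recombine in rare skin endothelial cells, and losing these three genes can then cause angiosarcoma in nearly all animals, even though losing just Pten and Trp53 does not. This is known from only one line, but it justifies searching CD31-stained vessels before such an experiment. These cultures include no skin and leave no induced animal to develop tumors. The usual count with astrocyte markers answers the question, and it follows from how the labels arise.

1. Each astrocyte either activates the reporter or does not. Call the probability of activation at a given dose p. Select N astrocytes by SOX9 and GFAP with the red channel hidden, so that brightness cannot influence selection.
2. Reveal the reporter and count the k positive cells. The expected value of k is Np, so estimate p as k/N.
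3. For independent cells, the standard error is the square root of p(1 − p)/N. Counting 100 cells therefore gives a standard error of at most five percentage points.
4. Drug access varies with depth, and slices from one pup resemble each other. Sample several depths and slices, calculate one fraction per pup at each dose, and report the variation among pups.
5. Let b be the labeled fraction in vehicle slices. If treatment converts a fraction e of the remainder, then p = b + (1 − b)e. The induced efficiency is therefore e = (p − b)/(1 − b).
6. Reporters can recombine more readily than other loci, so check all three deleted alleles by PCR in the frozen slices.

Choose the lowest dose that gives enough recombined astrocytes while keeping the slices healthy.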